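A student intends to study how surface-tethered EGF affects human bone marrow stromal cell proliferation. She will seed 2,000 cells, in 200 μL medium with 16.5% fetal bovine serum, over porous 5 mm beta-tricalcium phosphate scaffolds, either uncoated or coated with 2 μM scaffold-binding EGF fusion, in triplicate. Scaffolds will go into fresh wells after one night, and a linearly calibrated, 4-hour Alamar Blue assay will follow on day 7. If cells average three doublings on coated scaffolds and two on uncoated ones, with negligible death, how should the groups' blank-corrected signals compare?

A single day-7 reading reflects both the number of cells that attached and their subsequent growth, so unequal attachment would carry through to the final ratio. However, attachment to this ceramic in 16.5% serum is mediated mainly by adsorbed serum proteins such as vitronectin and fibronectin, which are abundant in both groups. EGF is not an integrin ligand, and both groups have the same scaffold geometry and a whole night to attach. Erasing the growth difference would require the coating to halve attachment, and there is no good reason to expect a change of that size. Transfer to fresh wells also excludes cells that settled on the plastic.

With similar starting numbers, three doublings give an eightfold increase and two give a fourfold increase. Because the assay is linear in cell number, the coated scaffolds should give about twice the blank-corrected signal of the uncoated ones. For illustration, if 1,000 cells attached to each, the signals would correspond to about 8,000 and 4,000 cells.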